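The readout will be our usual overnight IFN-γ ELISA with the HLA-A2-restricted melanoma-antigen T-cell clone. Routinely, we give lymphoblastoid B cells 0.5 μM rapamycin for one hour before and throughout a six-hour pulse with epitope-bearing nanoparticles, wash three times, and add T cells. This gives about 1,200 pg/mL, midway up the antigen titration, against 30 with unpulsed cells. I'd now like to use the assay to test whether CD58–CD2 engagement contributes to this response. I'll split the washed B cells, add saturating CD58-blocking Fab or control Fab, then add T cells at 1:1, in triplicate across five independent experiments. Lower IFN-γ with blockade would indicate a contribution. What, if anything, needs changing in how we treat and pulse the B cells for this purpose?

The step that first invites scrutiny is the rapamycin. It is lipophilic and retained inside cells, so three washes may not prevent some reaching the T cells overnight. However, this exact procedure already yields about 1,200 pg/mL against a background of 30. Whatever carries over leaves a fortyfold response, and splitting the B cells after washing gives both arms the same exposure.

A subtler concern is that rapamycin could alter antigen processing, CD58 expression or the clone's reliance on costimulation. That might affect the size of the blocking effect, and would matter for a claim about untreated B cells. The stated question, though, is whether CD58–CD2 contributes to this established response. Removing the drug would change the response under investigation and could require a new titration.

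Antigen dose could matter more, since strong receptor stimulation can conceal an accessory contribution. Here the response lies midway up the titration, where it should be sensitive to weaker adhesion or signalling, and there is ample room above background. Even a halving would leave about 600 pg/mL. Nor can the blocking reagent cause unequal nanoparticle uptake during the pulse, because it is added afterwards to a common pool.

The remaining risks concern the blockade itself. Monovalent Fab avoids cross-linking and Fc-receptor engagement, the control Fab accounts for adding the protein, and saturation makes inadequate occupancy unlikely, with no subsequent wash described. The Fab may also bind CD58 on the T cells, but that still tests CD58–CD2 engagement. Similarly, reduced conjugate formation would be part of the contribution being sought. Five independent experiments, each providing a paired comparison of triplicate means, are a reasonable basis for detecting a substantial effect.

None of these concerns calls for changing the B-cell treatment or pulse. Keep the rapamycin, six-hour pulse and three washes, and run the Fab comparison as proposed.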